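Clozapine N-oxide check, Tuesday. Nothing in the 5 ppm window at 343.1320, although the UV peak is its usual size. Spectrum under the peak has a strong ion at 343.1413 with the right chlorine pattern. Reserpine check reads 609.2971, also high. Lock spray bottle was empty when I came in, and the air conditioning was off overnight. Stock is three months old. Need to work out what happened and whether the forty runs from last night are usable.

This is almost certainly a shifted mass axis. Clozapine N-oxide is 27 ppm high, and so is reserpine against 609.2807. The room temperature changed with the air conditioning off, and there was no lock mass to correct the drift. The normal UV peak and chlorine pattern give me no reason to blame the stock.

The forty runs are probably recoverable. I'll copy the raw data, then plot the lock mass intensity through the night to find when it ran out. Earlier runs should be fine. For later ones, I'll recalibrate each against an internal standard or known background ion, since the drift probably varied. Failing that, I can centre the extraction on each run's observed mass, or widen it to about 40 ppm, checking retention time, chlorine pattern and blanks for interference.

Peak areas are usable if the standards and QCs across the night pass. I'll rerun anything bracketed by failed QCs, or needing accurate mass without an internal reference. I'll also check for clozapine at 327.1371 after correction, counting only a peak at its own retention time, because the N-oxide can lose oxygen in the source.

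Before running anything else, I need to refill and prime the lock spray, let the room settle, recalibrate and confirm reserpine is within 5 ppm. Last night's vials stay in the fridge until reprocessing is done.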